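Anyone surveying antimicrobial use on dairy farms would assume that a herd count is sound when feed mill invoices and farmer interviews match. But products sold directly by veterinarians bypass the mill, and farmers can leave them out too. Veterinary records reveal the missing herds. Two sources with one blind spot can agree perfectly and still be wrong.

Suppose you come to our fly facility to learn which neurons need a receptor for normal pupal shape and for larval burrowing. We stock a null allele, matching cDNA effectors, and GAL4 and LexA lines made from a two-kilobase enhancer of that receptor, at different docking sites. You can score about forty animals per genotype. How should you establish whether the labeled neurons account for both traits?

Using one line to confirm the other is attractive, but they were built from the same material, and any flaw in it will appear in both answers. They are your invoices and interviews. Unlike an incomplete record, though, a driver can create the defect being measured, so you need to test the tools themselves as well as find an independent one.

Specifically, an enhancer fragment from your gene can interfere with a behavior in otherwise healthy animals. Shape may then be fully rescued while burrowing stays poor with both lines, falsely suggesting that you have missed some neurons. Neither the mechanism nor the frequency of this problem is known.

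We recommend first crossing each driver alone into a receptor-normal background, at your intended copy number. Compare both traits with matched driver-free animals, since normal shape says little about burrowing. Then order a sparse driver from an unrelated locus, your equivalent of the veterinary records. Verify that it overlaps the candidate neurons and has no effect alone, and run the rescue with the same effector and neither original driver present.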